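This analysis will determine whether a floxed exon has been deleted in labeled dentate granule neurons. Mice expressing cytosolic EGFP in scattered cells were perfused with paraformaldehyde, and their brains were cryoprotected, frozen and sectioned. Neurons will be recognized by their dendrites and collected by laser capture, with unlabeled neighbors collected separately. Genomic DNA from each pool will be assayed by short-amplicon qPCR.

These brains were fixed before freezing, so EGFP is already crosslinked in place. Soluble reporters disappear when unfixed sections thaw and air-dry. That situation calls for a multipass membrane fusion such as ChR2-YFP to see dendrites, or a pilot of fresh embedding and continuously frozen handling for somata alone. Neither is needed here.

We will select neurons using the existing EGFP, extract DNA with a fixed-tissue protocol, and normalize the exon signal to an unaffected locus. Labeled and neighboring pools will be compared within each mouse, with animals as the replicates.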